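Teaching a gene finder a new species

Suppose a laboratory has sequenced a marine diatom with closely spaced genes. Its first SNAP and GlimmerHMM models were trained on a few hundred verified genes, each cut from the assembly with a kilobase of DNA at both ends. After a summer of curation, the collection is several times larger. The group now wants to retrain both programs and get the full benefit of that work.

Simply rerunning the old export could waste the summer. The DNA flanking each gene is training material too: it teaches the program what intergenic sequence looks like. With a large training set, kilobase flanks can cost SNAP something like ten points of exon sensitivity and specificity relative to 250-base flanks, about as much as the extra curation gains. GlimmerHMM may be indifferent or even benefit. These tendencies rest on limited evidence, so check them in each genome.

Put aside one chromosome's verified genes for a final test and another set for tuning. Cut out the remaining genes three times, with 250, 500 and 1,000 bases at each end, recalculating exon positions. Train each program on each version and predict along the tuning genes' chromosomes. Within those genes' coding spans, calculate the fraction of reference exons recovered exactly and the fraction of predicted exons that are exact.

Choose a length for each program independently. Make sure the choice survives resampling the training genes, then use the test set once. Revisit it whenever the collection grows.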